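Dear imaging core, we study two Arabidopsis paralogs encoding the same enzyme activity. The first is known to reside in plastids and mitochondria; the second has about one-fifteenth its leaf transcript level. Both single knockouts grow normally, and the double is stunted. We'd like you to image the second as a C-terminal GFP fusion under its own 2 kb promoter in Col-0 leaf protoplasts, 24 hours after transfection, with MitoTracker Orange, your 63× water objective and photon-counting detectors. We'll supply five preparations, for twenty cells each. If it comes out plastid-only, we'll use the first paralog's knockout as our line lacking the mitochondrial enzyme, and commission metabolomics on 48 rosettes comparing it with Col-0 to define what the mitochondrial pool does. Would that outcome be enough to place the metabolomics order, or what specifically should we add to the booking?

The order depends on the first paralog's knockout having no mitochondrial enzyme, so I need to ask whether a plastid-only image of the second establishes that.

The construct seems sensible. A C-terminal tag leaves an N-terminal targeting peptide free, and the native promoter limits overexpression. Chlorophyll and MitoTracker can be separated spectrally, and a hundred cells from five preparations is ample for describing the dominant location.

Sensitivity worries me more. This gene has one-fifteenth the transcript of its paralog. If, purely for illustration, a tenth of its protein entered mitochondria, that faint signal would sit beside bright chloroplasts and could disappear into background even with photon counting. Yet a small amount of enzyme can carry substantial flux. More cells would not remove that limit, and a stronger promoter would still tell me about a fusion in Col-0, when I need to know about native enzyme in the knockout.

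Do the genetics settle it? Normal singles and a stunted double show redundancy, but that fits either shared plastid activity with a dispensable mitochondrial pool, or the second paralog covering both compartments. Residual mitochondrial enzyme therefore remains a real risk, and it could make a flat metabolomics result look like evidence that the pool does nothing.

The knockout also loses the first paralog's plastid contribution, possibly most of that pool. Even with empty mitochondria, differences from Col-0 could originate in plastids.

I am confident that the image alone would not justify the order. I would keep the booking as it is, but first assay activity in purified leaf mitochondria from the knockout and Col-0, with the double mutant as background and a stromal marker to measure plastid contamination. If mitochondrial activity is absent, I would order the metabolomics with the knockout complemented by a plastid-only first paralog included, since comparing that line with Col-0 isolates the mitochondrial contribution.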